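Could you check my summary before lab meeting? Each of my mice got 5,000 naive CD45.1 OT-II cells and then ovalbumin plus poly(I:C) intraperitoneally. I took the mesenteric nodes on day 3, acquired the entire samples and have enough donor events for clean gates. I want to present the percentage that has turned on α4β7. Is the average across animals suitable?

Yes, report the mean with a confidence interval and show each mouse as a point. For every animal, divide α4β7+ donor events by all live donor events and multiply by 100. Day 3 values become misleadingly high when recipients are given around 50,000 to 200,000 OT-II cells, an effect that fades by day 5. Your mice received 5,000, which is already the low dose against which that inflation is judged. You therefore need no adjustment or additional dose group. Put the cell number and harvest day on the slide and present it as planned.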